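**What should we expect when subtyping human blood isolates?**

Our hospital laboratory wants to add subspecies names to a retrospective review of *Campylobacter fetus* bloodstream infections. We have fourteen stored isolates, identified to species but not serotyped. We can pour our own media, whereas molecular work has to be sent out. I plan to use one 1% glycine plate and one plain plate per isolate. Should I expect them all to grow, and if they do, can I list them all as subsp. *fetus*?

Most will probably grow, since subsp. *fetus* is the usual subspecies in human blood. However, that growth won't establish the name. Among mammalian isolates, subsp. *venerealis*, including biovar intermedius, can grow on the same plate. Support for this is thin, and nobody has established how common it is, so find out what your medium can separate.

1. Obtain several genotyped strains of each subspecies. Make a particular effort to include intermedius, the type most often mistaken for *fetus*. These controls matter most, because without them you cannot tell where a cutoff belongs.
2. Pour your usual medium with 0, 1.0, 1.1, 1.2 and 1.5% glycine.
3. Apply a standardized inoculum of each control to duplicate plates at every concentration, and incubate them together under your normal microaerobic conditions.
4. Have a colleague score coded plates. Check for good growth without glycine, then note the highest concentration at which each strain grows.
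5. Look for a gap between the subspecies. The first rule to try is to call *fetus* only with growth above 1.1%. It is workable but not proven better, and the boundary may move with medium or inoculum.
6. Let the controls decide. If *venerealis* grows at 1% but stops below *fetus*, place the cutoff between them. If only *fetus* grows at 1%, retain that cutoff. If the ranges overlap or duplicates disagree, the plates cannot assign a subspecies.
7. If you have a usable cutoff, run the patient isolates in the same way. Good growth on plain medium with none at 1% still means presumptive *venerealis*.

Adding H2S production from cysteine or selenite reduction won't expose a mix-up between intermedius and *fetus*, since both are nearly always positive.

Even a tidy control panel can miss tolerant strains. List your assignments as presumptive, record unresolved isolates as undetermined, and send out for genetic typing both those isolates and any on which your conclusions depend.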